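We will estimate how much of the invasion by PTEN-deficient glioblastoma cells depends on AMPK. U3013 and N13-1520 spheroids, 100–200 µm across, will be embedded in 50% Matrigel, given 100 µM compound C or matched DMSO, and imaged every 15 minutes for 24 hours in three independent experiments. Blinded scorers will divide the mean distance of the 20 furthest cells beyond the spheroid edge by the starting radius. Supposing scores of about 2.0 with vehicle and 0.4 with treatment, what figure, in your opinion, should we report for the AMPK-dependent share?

The arithmetic gives (2.0 − 0.4)/2.0, or an 80% reduction. Calling that the AMPK-dependent share requires the drug to act essentially through AMPK alone, and compound C does not. It inhibits BMP receptors, VEGFR2 and many other kinases at concentrations similar to or below those needed for AMPK. At 100 µM, roughly ten times a usual cellular dose, it is also likely to arrest or kill cells within 24 hours.

These effects would tend to reduce invasion, so they could account for much or all of the drop. Matched DMSO, blinding and replication cannot separate them from AMPK inhibition.

To estimate the share, deplete or knock out both AMPK catalytic subunits, confirm loss of ACC phosphorylation, and measure invasion alongside viability, ideally with a rescue. Treating those cells with compound C would expose its AMPK-independent action.

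You should report no AMPK-dependent share from this experiment. State only that 100 µM compound C reduced the invasion score by about 80%.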